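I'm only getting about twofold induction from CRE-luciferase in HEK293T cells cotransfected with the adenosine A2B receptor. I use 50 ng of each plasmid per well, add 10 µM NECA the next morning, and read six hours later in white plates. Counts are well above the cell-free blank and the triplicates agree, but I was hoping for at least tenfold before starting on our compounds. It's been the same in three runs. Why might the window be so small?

My best bet is that your baseline is already switched on. Overexpressed A2B signals constitutively and responds to adenosine released by the cells, leaving NECA little room. Keep the reporter at 50 ng and try 0, 1, 5, 15 and 50 ng of receptor, balancing with empty vector. HEK293T cells have endogenous A2B, so zero may work best.

At each amount, compare vehicle, NECA, 10 µM forskolin and 1 µM PSB-603 alone, adding this antagonist at transfection so luciferase doesn't accumulate overnight. If baseline rises with receptor DNA and falls with antagonist, use less receptor. Adenosine deaminase at about 1 U/mL, overnight and during stimulation, removes the adenosine contribution without degrading NECA.

A high baseline that ignores the antagonist points to serum or excess reporter. Drop the reporter to 10 to 20 ng, rest the cells overnight in 0.5% serum, and stimulate about 48 hours after transfection. Change medium gently, since these cells lift easily.

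If baseline is low and forskolin works well, try fresh NECA and verify the receptor construct. If forskolin stays weak even without receptor in low serum, replace the reporter, ideally with a destabilized luciferase, or measure cAMP directly by GloSensor or HTRF.

Once the window opens, run a NECA curve and use its EC80 for testing antagonists.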